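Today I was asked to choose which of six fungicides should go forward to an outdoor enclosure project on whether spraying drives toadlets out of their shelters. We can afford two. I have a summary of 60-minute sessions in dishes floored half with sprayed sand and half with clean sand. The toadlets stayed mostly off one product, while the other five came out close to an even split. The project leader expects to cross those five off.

I cannot eliminate anything with this table. The enclosure project concerns where toadlets rest, and an hour may end before they have chosen a place, or moved at all. One of those five could be the most strongly avoided over a day, however tight its present confidence interval.

I will label them inconclusive and rerun all six for about 24 hours, with infrared at night and preferably more than 16 animals each. One position per quarter hour will do, because thinning the frames costs little while shortening the session could reorder the list.

For each toadlet, I will discard boundary positions and take treated sightings as a percentage of treated plus clean sightings. I will test against 50% with Wilcoxon signed-rank tests and control the false discovery rate. The necessary duration is uncertain, so I will check for visits to both sides and prolong runs whose cumulative occupancy keeps shifting.

Then I can shortlist the two lowest occupancies, allowing for uncertainty and for possibly weaker responses on outdoor soil.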